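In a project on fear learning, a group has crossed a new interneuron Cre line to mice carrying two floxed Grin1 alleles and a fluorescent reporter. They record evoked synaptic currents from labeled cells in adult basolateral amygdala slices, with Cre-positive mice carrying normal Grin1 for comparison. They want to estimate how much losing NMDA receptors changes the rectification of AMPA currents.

Measure NMDA function in every cell before calling it a knockout. With inhibition blocked, record peak AMPA current at −70 mV and finish the rectification measurements. Then block AMPA receptors and record peak NMDA current at +50 mV using the same stimulus. Let R = NMDA/AMPA.

The need follows from how labeling works. Fluorescence requires one recombined reporter, whereas receptor loss requires deletion of both Grin1 copies and turnover of existing protein. Suppose a fraction p of labeled cells is affected, changing rectification from C to C + Δ. Their overall mean is p(C + Δ) + (1 − p)C = C + pΔ. Pooling therefore shrinks the effect by the factor p, and collecting n affected cells takes n/p recordings.

In hippocampal neurogliaform cells, p is around one half with Htr3A-Cre but near one with Nkx2.1-Cre. Neither value can be assumed here. Estimate p from pilot cells whose R falls below the matched control range, checking absolute NMDA currents too. Unless loss is uniform, estimate Δ from those cells, using escapers as same-slice controls alongside wild type.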